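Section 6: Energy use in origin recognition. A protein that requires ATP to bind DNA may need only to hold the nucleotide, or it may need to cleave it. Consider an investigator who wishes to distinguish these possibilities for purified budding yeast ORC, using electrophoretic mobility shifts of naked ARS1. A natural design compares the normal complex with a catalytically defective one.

The customary arginine-finger mutant, Orc4-R267A, gives a misleading answer. Besides blocking hydrolysis, the substitution abolishes the approximately sevenfold rise in binding that ATP produces in this assay. Cleavage then appears necessary, although wild type binds about equally well with ATP and slowly hydrolysed ATPγS.

The sound design varies the nucleotide. With wild type below saturation, determine shifted/(shifted + free) for the single-ORC band in ATP, ATPγS and no nucleotide, normalising to ATP. Because ATPγS also inhibits Cdc6 and Mcm2–7, it cannot isolate ORC's role in helicase loading. For binding alone, choose wild type with ATPγS.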